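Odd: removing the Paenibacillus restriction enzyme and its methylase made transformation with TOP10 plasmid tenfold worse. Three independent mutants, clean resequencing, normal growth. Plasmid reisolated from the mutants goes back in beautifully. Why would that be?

My best bet is that losing the methylase has switched on a second restriction system. Reisolated plasmid going back in well says that the cells can take up and maintain it, so the barrier depends on where the DNA was made. Passage through the mutant both removes E. coli methylation and adds any remaining host methylation, which leaves two main possibilities.

1. A methylation-dependent (Type IV) nuclease is attacking the Dam or Dcm marks on TOP10 DNA. I'd favor this one. A methylase can silence such a gene by methylating its promoter, and the mutants would grow normally because their chromosomes lack the targeted mark. Alternatively, your deletion may have removed another regulator or changed transcription of a neighbor. Unmethylated plasmid should get around it.
2. Another conventional restriction-modification system has become more active and cuts sites that TOP10 leaves unprotected. In that case, the plasmid needs the host's remaining methylation or removal of those sites.

To distinguish them, transform parent and mutant with equal amounts of the same plasmid from TOP10, from the parent, from the mutant and from a dam/dcm-negative strain, ideally ET12567, which also lacks EcoKI methylation. Clean the preps identically and compare them on a gel, since differences in amount or multimer content can mislead. If unmethylated DNA rescues transformation, that supports the first explanation, and single dam and dcm mutants will identify the offending mark. The mutant rejecting parent-derived plasmid would also support it. If only the two Paenibacillus preps work, it points to the second.

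To check whether the methylase is responsible, express it alone in the mutant while growing competent cells, alongside an empty-vector control. If it represses the barrier, TOP10 plasmid should transform better, with no change for mutant-derived plasmid.

Meanwhile, search the whole genome with REBASE or DefenseFinder for mrr, mcrBC and other restriction genes. Defense genes cluster, so check beside the deletion, but a silenced nuclease could lie anywhere. Compare candidates by RT-qPCR in parent and mutant, or use RNA-seq if none stands out, as clean resequencing won't reveal altered expression. If you left a resistance cassette behind, check whether its promoter reads into one.

The lasting fix is to delete the responsible nuclease, delivering the construct as unmethylated DNA if that works. Otherwise, try conjugation, or methylate the plasmid in vitro using mutant cell extract with SAM, plus EDTA to suppress nucleases. If restoring the methylase helps, you can instead delete only the original restriction enzyme from the parent, keeping the second barrier silent. For replicating plasmids, passage through the mutant will keep you working for now.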